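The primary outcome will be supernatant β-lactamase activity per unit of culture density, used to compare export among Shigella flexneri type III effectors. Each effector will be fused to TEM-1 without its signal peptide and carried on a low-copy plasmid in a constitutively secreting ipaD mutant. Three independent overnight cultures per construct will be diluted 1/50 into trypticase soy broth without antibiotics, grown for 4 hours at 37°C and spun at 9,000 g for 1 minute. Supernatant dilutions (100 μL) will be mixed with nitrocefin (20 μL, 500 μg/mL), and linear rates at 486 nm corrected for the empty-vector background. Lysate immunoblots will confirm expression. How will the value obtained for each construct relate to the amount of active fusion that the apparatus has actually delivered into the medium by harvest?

Without its signal peptide, TEM-1 depends on the attached effector to leave the cell. Nitrocefin starts at the same concentration in every well, roughly 160 μM, so the initial linear rate scales with the amount of active enzyme present.

Lysis could also release fusion, and the empty-vector correction would not remove that contribution. To distort the comparison, however, it would have to release an amount approaching that secreted. These cultures are only 4 hours old, face no antibiotic and receive a brief spin that leaves Shigella intact. As a rough estimate, a percent or less of the cells will lyse, whereas an ipaD mutant exports a substantial share of its effectors throughout growth. Leakage therefore adds only a low baseline.

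Each rate will be corrected for background, multiplied by its dilution factor and divided by culture density. The resulting value will be approximately proportional to the active fusion that the apparatus has delivered into the medium per cell by harvest, so twice the value means about twice as much.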